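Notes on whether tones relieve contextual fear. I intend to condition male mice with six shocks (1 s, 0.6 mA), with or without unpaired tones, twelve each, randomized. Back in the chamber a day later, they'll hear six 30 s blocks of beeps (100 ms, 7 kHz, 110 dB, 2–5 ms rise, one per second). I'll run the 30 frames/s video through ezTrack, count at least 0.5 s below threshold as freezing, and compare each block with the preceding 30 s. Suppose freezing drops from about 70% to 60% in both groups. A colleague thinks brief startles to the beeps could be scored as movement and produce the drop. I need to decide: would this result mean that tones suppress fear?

Your beeps are 110 dB with a 2–5 ms rise, which is essentially a standard acoustic startle stimulus, and mice hear 7 kHz well enough to respond. A frightened mouse can flinch and immediately resume freezing. Because ezTrack measures pixel changes between frames, it will count any flinch above threshold as movement.

The question is whether such brief events could cost ten percentage points. Going from 70% to 60% means losing a seventh of the frozen time. At one beep per second, that is about 140 ms, or four frames, per beep. A startle and resettling plausibly last roughly 100–200 ms, which would give about 56–63% freezing with no change in fear. Your 0.5 s rule doesn't protect you, since it sets the minimum length of stillness without bridging interruptions. Habituation may shrink the responses, but you can't count on it abolishing them at this intensity, especially when fear tends to enhance startle.

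The matching drop in both groups doesn't resolve this. It argues against a learned safety signal, but both groups hear the same test beeps, so startle predicts exactly that pattern. Even longer movements could be escape attempts provoked by an aversive sound.

So no, this result would not show that tones suppress fear, and your colleague's explanation is large enough to account for all of it. Align the raw motion trace to beep onsets. Startle should produce spikes within the first few frames, with stillness unchanged for the rest of each second. Compare immobility from roughly 300 to 1,000 ms after each beep with identically sampled baseline windows, and check the video for walking, grooming or darting. I would also use softer, ramped tones, around 70–75 dB. A sustained return to ordinary activity under those conditions would be much better evidence of relief.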